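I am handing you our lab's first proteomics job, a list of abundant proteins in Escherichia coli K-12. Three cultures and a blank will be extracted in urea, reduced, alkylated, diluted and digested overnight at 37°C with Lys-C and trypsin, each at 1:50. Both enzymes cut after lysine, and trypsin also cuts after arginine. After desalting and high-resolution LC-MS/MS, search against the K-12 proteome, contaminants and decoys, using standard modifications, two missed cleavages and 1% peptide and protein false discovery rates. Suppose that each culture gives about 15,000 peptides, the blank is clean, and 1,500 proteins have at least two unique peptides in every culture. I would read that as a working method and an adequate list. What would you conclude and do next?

Starting at extraction, urea releases and unfolds most soluble E. coli proteins, while some very hydrophobic membrane proteins stay behind. That limits coverage somewhat, but the ribosomal proteins, elongation factors, chaperones and metabolic enzymes that dominate the cell should come through well.

The proteins then spend a night in warm, diluted urea, where cyanate can carbamylate amino termini and lysines. Heavily modified material would cleave poorly and escape a standard search. Some of that probably happens, but 15,000 identified peptides per culture argues against damage on a scale that would hide abundant proteins, each of which usually offers many peptides.

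The two proteases could also cut each other, and their specificities overlap. Neither point undermines this digest. Lys-C tolerates urea and helps at lysine sites that trypsin handles poorly, the products are ordinary tryptic peptides, and the yield shows that enough activity survived. Allowing two missed cleavages accommodates the usual incomplete cutting.

Desalting and chromatography lose some very short or very hydrophobic peptides, so a small abundant protein may miss the two-peptide rule. This makes absence from the list weak evidence, without casting doubt on the entries. Keratin and protease fragments travel along too, but the contaminant database gives them their proper matches, and the clean blank argues against the reagents supplying your bacterial identifications.

At the search, false matches are controlled at both peptide and protein level. Requiring two unique peptides in all three cultures is stricter still. Your 1,500 proteins amount to roughly a third of those encoded by K-12, a credible result for unfractionated samples, and the instrument's preference for plentiful peptides suits your purpose.

I would agree, with high confidence, that the method works and the list is adequate. I would run it as described, with no extra controls or optimisation, and deliver the 1,500 proteins with their peptide counts and intensities in each culture, described as the reproducibly detected, predominantly abundant proteins under your growth conditions. That completes the job.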